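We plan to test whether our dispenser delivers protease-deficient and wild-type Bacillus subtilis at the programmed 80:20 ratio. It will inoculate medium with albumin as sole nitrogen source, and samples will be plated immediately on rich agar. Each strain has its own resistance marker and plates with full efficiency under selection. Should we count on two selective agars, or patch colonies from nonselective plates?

You are combining a few enzyme secretors with many cells that would live at their expense. Given time, that can choke off growth, probably because the secretors lose the nutrients they need to increase. At your ratio, Bacillus on albumin may not grow measurably at all. Other labs' organisms behave in various ways, so anyone measuring yield should check a range of ratios and substrate concentrations, each to its plateau.

Your samples, though, leave the liquid before growth matters, and form colonies on agar with ready nutrients. Whatever later happens in the albumin cannot change what was dispensed.

Use the two selective agars, which let you score more colonies with less work. Count replicate plates bearing 30 to 300 colonies, correct for dilution, and divide the mutant count by the total. Keep the medium and the 80:20 setting as planned.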